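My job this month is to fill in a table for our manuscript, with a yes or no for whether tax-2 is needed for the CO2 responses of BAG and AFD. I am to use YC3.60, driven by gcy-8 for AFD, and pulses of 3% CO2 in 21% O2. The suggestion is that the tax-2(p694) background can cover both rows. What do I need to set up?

For BAG, p694 will do, since it nearly or fully abolishes the response. For AFD it would mislead me. The late rise increases in this promoter mutant, probably through remaining gene function, but is not seen in recordings of the null, ot25. I need both alleles carrying the same sensor.

The null will be faint because gcy-8 relies on tax-2. I must keep and genotype the faint cross progeny, or I may throw away the very animals I want. Each mutant gets wild-type controls at its own settings.

AFD also needs three rows, since averaging could cancel its dip against its rise. I will compute (Rf − R0)/R0 from YFP/CFP separately for the dip, the rise and the removal spike.

A blank where the rise should be could just reflect weak signal, and I cannot count on longer exposures to fix that. In the same sessions I will dim wild type to the null's level at the same exposure. I will fill in the AFD rows from the null, marking a phase as lost only if those dimmed worms show it.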